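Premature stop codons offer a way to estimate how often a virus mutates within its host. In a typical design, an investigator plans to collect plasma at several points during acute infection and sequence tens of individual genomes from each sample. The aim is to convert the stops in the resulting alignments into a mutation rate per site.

The conventional calculation assumes that every stop is lethal and therefore newly made. Yet in at least one acute hepatitis C infection, the same stop occurs in several genomes and at different times. With tens of genomes and ordinary polymerase error rates, coincidence is negligible if sites mutate at similar rates. One mutation is the likely source, and counting its copies inflates the estimate.

Begin by screening for host editing. At APOBEC3 sites in HIV-1 cellular DNA, identical stops arise independently, and collapsing them can remove more than half of all stops. Look for signatures such as G-to-A changes at tryptophan codons, and calculate a separate rate for those sites. Merge their repeats only with evidence of descent, such as shared rare mutations outside editing contexts.

For the remaining sites, count each distinct stop once per host over all dates. Divide by the opportunities summed over all genomes, taking each possible stop-producing substitution as one third of a site. The result probably still runs high, since reverse transcription errors and inherited stops sampled once remain in it. Present this merged rate with the unmerged rate beside it.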